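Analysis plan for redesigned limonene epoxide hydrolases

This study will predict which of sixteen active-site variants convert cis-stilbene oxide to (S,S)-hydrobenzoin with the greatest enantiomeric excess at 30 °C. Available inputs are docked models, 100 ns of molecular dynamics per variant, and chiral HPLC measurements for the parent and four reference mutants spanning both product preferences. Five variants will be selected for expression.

Near-attack counts will exclude no variant, because phenyl groups on the reacting carbons can reduce them to guesswork, apparently through clashes and conjugation specific to the transition state.

We will optimize both transition states in 300–350-atom clusters at B3LYP-D3(BJ)/6-31G(d,p), adding zero-point and SMD corrections (dielectric constant 4) to 6-311+G(2d,2p) energies. Variants with accessible barriers will be ranked by ΔΔE = E(R,R route) − E(S,S route), giving ee ≈ tanh(ΔΔE/2RT). Since prior validation is sparse, the reference enzymes' preferences must be reproduced first, and their errors will set the threshold for ties.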